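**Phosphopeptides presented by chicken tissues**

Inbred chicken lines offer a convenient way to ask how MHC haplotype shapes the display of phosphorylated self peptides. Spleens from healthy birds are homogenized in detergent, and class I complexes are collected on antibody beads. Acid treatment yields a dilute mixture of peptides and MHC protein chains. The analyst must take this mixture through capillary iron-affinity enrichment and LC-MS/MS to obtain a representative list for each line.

The choice of cleanup strongly affects what is detected. Conventional C18 retains material by hydrophobicity, so it can discard polar peptides while concentrating detergents and polymers that suppress electrospray. Hydrophilic interaction chromatography (HILIC) retains by polarity and is the better starting choice.

Preparation begins at lysis with 100 U/mL Benzonase and 2 mM MgCl₂, since undigested DNA can co-purify and plug the capillary. EDTA is omitted because it binds magnesium. Phosphopeptide standards are added to the acid eluate to track recovery and esterification.

The HILIC tip holds 10 µL of polyhydroxyethyl aspartamide (12–20 µm, 200 Å), packed above glass fiber at 350 × g. It is conditioned with successive 100 µL portions of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate, and water. Two passes of binding solvent equilibrate it.

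Dried peptides are dissolved in 10 µL of 200 mM ammonium formate, diluted with 90 µL acetonitrile, and applied. A 100 µL wash with binding solvent clears contaminants, and two 100 µL portions of 50% acetonitrile/0.2% acetic acid recover the peptides. Unbuffered formic acid is unsuitable because it also elutes proteins. The polymer, β2-microglobulin, and peptide signals in an unenriched aliquot guide how much to enrich.

Carboxylates are next masked to prevent iron binding. The eluate is dried, redried twice from methanol, and treated in a fume hood with 80 µL anhydrous 3 M methanolic HCl for 15 minutes. It is dried and the treatment is repeated. Conversion is nearly complete, so extra time mainly creates side products.

The dried esters are applied to Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. Searches must specify +14.0157 Da on Asp, Glu, and C-termini.

The preference for HILIC rests on sparse evidence from unenriched human peptides. Running both cleanups on halves of one spleen eluate shows whether it holds locally.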